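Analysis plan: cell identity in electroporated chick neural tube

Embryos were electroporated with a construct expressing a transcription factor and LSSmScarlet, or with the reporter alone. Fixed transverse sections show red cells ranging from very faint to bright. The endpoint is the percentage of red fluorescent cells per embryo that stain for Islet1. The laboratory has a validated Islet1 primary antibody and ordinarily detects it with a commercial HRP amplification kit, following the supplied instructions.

Islet1 will be detected with a far-red dye-conjugated secondary, and no peroxidase block will be applied. HRP protocols usually include this block, and even 0.3% H₂O₂ for 15 minutes at room temperature can eliminate LSSmScarlet fluorescence. Electroporated cells would then be scored as unlabelled, with the faintest lost first.

Before processing the series, we will image matched fields before and after staining at unchanged settings, including a section held in buffer. Once faint cells are shown to persist, the endpoint will be calculated as 100 × Islet1-positive red cells / all red cells.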